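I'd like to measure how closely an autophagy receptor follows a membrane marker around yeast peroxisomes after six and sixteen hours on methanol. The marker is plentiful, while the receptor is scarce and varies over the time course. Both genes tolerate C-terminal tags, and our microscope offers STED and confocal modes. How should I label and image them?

You will be comparing a calculated number between samples that differ in something else it responds to. That extra influence can pass for the difference you wanted to measure. A microscope that gauges height with a hovering pipette has this trouble: the gap depends on surface charge, so a weakly charged layer on a strongly charged support reads too thick.

For you, correlation responds to signal quality as well as position. In STED the receptor is likely to break into chance dots, lowering r wherever expression is weakest and suggesting a looser association than really exists.

Even a recognisable receptor image can thus be unfit for correlation, so choose each channel separately. Give the marker HaloTag, which labels better than SNAP, and use silicon rhodamine and STED to define the contour. Measure the receptor along that contour as a confocal GFP fusion. Pilot the dimmer time point, compare peroxisomes of similar size, and interpret the result at confocal resolution, roughly 250 nm.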